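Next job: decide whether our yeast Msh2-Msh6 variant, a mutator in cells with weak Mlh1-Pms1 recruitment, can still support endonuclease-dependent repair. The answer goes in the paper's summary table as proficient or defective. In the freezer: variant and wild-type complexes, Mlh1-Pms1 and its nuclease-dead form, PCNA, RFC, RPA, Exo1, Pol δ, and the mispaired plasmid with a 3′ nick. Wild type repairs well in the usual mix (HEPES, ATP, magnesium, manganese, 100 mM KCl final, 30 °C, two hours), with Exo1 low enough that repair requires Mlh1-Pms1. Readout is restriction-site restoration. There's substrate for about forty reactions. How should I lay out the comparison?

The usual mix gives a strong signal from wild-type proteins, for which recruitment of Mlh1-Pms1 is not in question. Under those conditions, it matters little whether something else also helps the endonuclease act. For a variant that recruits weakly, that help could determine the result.

Could the buffer itself provide it? Binding between proteins often depends on ionic strength, and good wild-type repair says nothing about how a weaker complex responds. That justifies distrusting a single condition, although the plan cannot reveal whether salt matters for this variant.

The useful guidance is empirical. A poor recruiter can look fully proficient at 100 mM KCl and show a defect at 140 mM while wild type is unaffected. Its repair at the lower salt can still need the endonuclease, leaving the nuclease-dead control falsely reassuring. This rests on little evidence, and stabilization of weak contacts is only a suggested cause.

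Compare both complexes at 100 and 140 mM final KCl, including what the storage buffers contribute. Triplicates use twelve reactions, and matching nuclease-dead backgrounds use twelve more. If wild type suffers at 140 mM, spend the remaining sixteen finding and using the highest intermediate salt that preserves its repair. List the variant as proficient only if its background-corrected repair matches wild type at both concentrations. A selective loss at higher salt should be listed as a salt-sensitive defect, with the conditions given.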